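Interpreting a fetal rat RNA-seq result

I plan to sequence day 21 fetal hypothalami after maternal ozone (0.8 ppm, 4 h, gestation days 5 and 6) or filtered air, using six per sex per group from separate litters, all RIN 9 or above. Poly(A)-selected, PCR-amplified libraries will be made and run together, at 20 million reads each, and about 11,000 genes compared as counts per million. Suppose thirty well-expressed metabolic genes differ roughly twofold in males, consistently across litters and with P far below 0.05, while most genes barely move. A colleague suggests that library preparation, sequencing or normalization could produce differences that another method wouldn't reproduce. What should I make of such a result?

Consider what one of those transcripts goes through. After dissection it is exposed to nucleases until the tissue is stabilized, and if it breaks, poly(A) selection loses its upstream portion. Unequal degradation could therefore imitate an expression change, but with every RIN at 9 or above there is little room for a twofold effect.

The transcript is then captured, fragmented, copied and amplified. Its length and GC content affect how well it fares, but it has the same sequence in an ozone sample as in an air sample, and your libraries are processed together. Those biases largely cancel when you compare a gene with itself. To explain your result, they would have to differ twofold and follow exposure across independent litters. Sampling noise is also small: a gene at 50 counts per million yields up to about 1,000 reads, with roughly 3% counting error.

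Finally, it competes with other transcripts for reads. A large change in a few very abundant RNAs could distort counts per million, but that would shift the remaining genes together. Most of your 11,000 barely move, so a scaling error cannot account for these thirty.

Provided they survive the usual false discovery correction, I would treat them as real differences in transcript abundance in male fetal hypothalamus after maternal ozone exposure. RT-qPCR on the same RNA would very likely reproduce their direction and approximate size, and you don't need it to believe the result. Further effort is better spent on whether the changes affect protein levels or metabolic function.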